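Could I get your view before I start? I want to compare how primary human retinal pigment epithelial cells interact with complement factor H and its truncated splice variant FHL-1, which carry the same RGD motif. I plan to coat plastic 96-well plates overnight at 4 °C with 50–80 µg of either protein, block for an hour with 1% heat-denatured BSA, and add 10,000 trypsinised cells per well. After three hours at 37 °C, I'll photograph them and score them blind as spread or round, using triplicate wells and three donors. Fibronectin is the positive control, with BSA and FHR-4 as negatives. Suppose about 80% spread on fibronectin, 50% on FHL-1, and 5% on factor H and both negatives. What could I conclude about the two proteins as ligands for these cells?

Let's follow one cell. It has just been trypsinised, so it arrives round, with some surface proteins clipped. Within minutes it settles, and over the next three hours it can spread only where its integrins find enough exposed, anchored ligand to pull against. Could it be too damaged to respond? With 80% spreading on fibronectin and 50% on FHL-1, we can dismiss that. Its own secreted matrix contributes little either, given the 5% on BSA.

Now we land it on factor H. At equal mass, we have supplied about a third as many RGD motifs, since factor H is roughly 155 kDa and FHL-1 roughly 49 kDa. That could matter near a spreading threshold, although such generous coating probably saturates the plastic, and I'd expect a modest density difference to leave some response.

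The larger problem is what the cell can reach. The RGD sits in domain 4, one of seven domains in FHL-1 but one of twenty in factor H. That long, flexible chain has spent the night settling onto plastic and has then been surrounded by BSA. If domain 4 mostly faces the plastic or lies under the rest of the chain, our cell feels only an inert surface and stays round. That could readily explain the whole difference, and none of our controls would reveal it. The cell never meets free factor H.

So we can conclude that adsorbed FHL-1 supports spreading and adsorbed factor H does not under these conditions. We cannot conclude that factor H isn't a ligand, and it may well bind in solution. To find out, we should preincubate cells with soluble factor H, using equimolar FHL-1 and FHR-4 for comparison, and plate them on FHL-1. Specific inhibition would support binding that the plastic concealed, while RGD and scrambled peptides would test whether spreading depends on an RGD-binding integrin.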